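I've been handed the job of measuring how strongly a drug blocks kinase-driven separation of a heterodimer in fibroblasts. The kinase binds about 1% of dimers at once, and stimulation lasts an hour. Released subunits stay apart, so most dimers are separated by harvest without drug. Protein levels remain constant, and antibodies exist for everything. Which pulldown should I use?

A tiny bound fraction makes me think of dilution, where untouched material hides an altered minority. That is probably why newly labelled fat is invisible within a trypanosome parasite's large fatty acid stock. It is also why detecting Akt's remodeling of TSC1–TSC2 takes an Akt pulldown and a subunit ratio.

Dilution needs the altered pool to stay small, though. My kinase's products accumulate after release until they are the majority, so a subunit is the right bait. I'll pull down one subunit and blot for both, comparing unstimulated cells with stimulated cells given drug or vehicle. Preservation of the partner-to-bait ratio will measure the block.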